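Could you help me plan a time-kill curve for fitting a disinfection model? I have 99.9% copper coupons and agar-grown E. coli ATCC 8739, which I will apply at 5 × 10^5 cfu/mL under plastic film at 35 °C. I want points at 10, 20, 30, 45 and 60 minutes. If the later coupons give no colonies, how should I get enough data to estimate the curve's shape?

A quick fit that enters blank coupons at the detection limit would show a plateau created by your counting method. Dropping them leaves only the start of the curve. You need more survivors, and a denser inoculum is a workable way to get them.

You may expect extra cells to shelter each other, but in wet films on copper your strain's 30-minute log reduction shows no detectable drop from roughly 10^5 to 10^9 cfu/mL. Laboratories get differing results on this, and it isn't established at your other time points, so the plan includes a check.

1. Keep growing the cells on agar, harvesting more plates as needed. This matters most: broth-grown cells are harder to kill on copper, so switching would change the curve you are modelling.

2. From each replicate culture, prepare your usual suspension and one at 2 × 10^8 cfu/mL in 1/500 nutrient broth.

3. Apply 400 µL under a 4 × 4 cm plastic cover and keep it humid at 35 °C. Give every density and time its own inert controls.

4. First run both densities side by side for one exposure short enough to leave both countable. Calculate R = log10(control count / copper count). Because you want a whole curve, repeat this at the other times where both can be counted.

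5. Compare the gap in R with the scatter among replicates. A larger gap means density matters in your assay, and the two sets should not share one fit.

6. Run the full series at the higher density. Wherever R is unchanged, each tenfold increase in cells gives tenfold more survivors. Longer contact kills more, so enter any remaining blanks as below the detection limit.

Fit the model to that single dense series, and report its starting density and growth method beside the parameters, noting the departure from the standard inoculum.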